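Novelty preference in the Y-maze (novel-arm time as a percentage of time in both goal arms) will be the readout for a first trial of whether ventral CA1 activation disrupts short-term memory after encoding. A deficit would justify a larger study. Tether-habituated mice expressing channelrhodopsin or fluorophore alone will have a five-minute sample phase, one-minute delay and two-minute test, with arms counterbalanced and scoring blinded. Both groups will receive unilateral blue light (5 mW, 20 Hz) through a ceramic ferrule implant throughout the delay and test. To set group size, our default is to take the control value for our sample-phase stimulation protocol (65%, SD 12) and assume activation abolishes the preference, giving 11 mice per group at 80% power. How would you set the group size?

The arithmetic holds: 65% against chance is 15 points, and with an SD of 12 that gives about 11 per group. But all 15 points come from the controls, so would they still score 65% here?

The score records where a mouse spends its time, which reflects memory only while the unvisited arm is the most interesting thing around. The tether is familiar, and counterbalancing handles arm bias. Heating is shared by both groups, so it shouldn't create a difference by itself.

The timing of the light has changed, though. Your 65% came from mice lit during sampling and tested without light. These mice will explore without it, then choose while it flashes. Blue light can escape at the ferrule junction and through ceramic, and mice can see far less than 5 mW. A new flicker travelling with the animal could distract it, obscure distant cues or make the familiar arm seem new too.

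Doesn't the fluorophore group cover that? It stops you blaming activation for a light effect, but it can't restore a preference the light has eroded. If controls fell to 60%, even complete abolition would need about 24 per group, and at 57% nearly 50. With 11, you could easily miss a real disruption and drop the larger study. I don't know that controls will fall, but the old protocol can't tell us, and simply adding mice won't help if they sit at chance.

Ventral CA1 activation during the test could also alter anxiety or exploration. That limits what a deficit means, but the larger study could resolve it, whereas a false negative ends the work.

So I wouldn't fix the number at 11 yet. I'd cover the ferrule and connector with opaque shielding, then run about a dozen separate fluorophore-only mice on the exact delay-and-test schedule. Once that set-up gives a clear preference, calculate group size from its margin above 50% and its SD, taking a conservative margin because the pilot mean will be imprecise.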